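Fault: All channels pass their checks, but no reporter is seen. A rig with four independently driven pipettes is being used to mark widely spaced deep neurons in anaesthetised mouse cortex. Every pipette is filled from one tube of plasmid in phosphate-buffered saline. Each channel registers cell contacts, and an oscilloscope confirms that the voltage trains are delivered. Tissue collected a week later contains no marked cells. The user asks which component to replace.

Replace the shared filling solution before any hardware. Electrical checks cannot reveal this fault, because saline permits contact detection even when transfection fails. Refill every pipette with plasmid in an intracellular recipe of 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP, at pH 7.3 and 290 mOsm. Park each tip once its resistance gains 8–10%, and confirm quiet cells by evoking spikes before pulsing. This remedy has not been widely compared across preparations, so confirm it in a couple of brains, and check the plasmid if they remain blank.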